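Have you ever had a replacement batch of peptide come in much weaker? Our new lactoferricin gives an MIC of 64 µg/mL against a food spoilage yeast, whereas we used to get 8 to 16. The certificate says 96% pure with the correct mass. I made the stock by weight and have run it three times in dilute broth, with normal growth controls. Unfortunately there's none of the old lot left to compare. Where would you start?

I'd start by comparing the two lots' paperwork to check that you received the same molecule. Lactoferricin can mean bovine or human, full length or truncated, amidated or free acid, and linear or disulfide-bonded. The correct mass only confirms what the supplier intended, and the disulfide changes it by just 2 Da. An Ellman's test will reveal free thiols. If the form differs, reorder to the old specification.

Next, measure the stock concentration by absorbance at 280 nm or amino acid analysis, after spinning out anything undissolved. Powder that is 96% pure by HPLC may be only 60 to 80% peptide, the rest being counterions and water. Correct for that, although it would rarely explain more than twofold of your four- to eightfold shift.

The assay may also have drifted, since normal growth doesn't demonstrate unchanged sensitivity. Extra salts, a heavier inoculum or binding to polystyrene can all raise the MIC. If your three runs shared one stock, make another and test both in polypropylene, with a counted inoculum, your original broth lot if available, and another cationic peptide of known MIC.

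If that control is also weak, troubleshoot the assay. If only the new stock works, the first was faulty. If both stay weak at verified concentrations, send the supplier your data and request a replacement lot.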